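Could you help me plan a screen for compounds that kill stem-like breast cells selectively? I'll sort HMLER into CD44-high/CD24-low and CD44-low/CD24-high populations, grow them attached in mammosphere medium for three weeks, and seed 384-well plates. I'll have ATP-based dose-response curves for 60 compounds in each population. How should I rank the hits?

Change the expansion medium first. In mammosphere medium, attached stem-like cultures become mixed with epithelial cells within two weeks and non-stem cultures die, leaving no valid measure of selectivity. Complete medium with 10% serum preserves both for about a month. Because results differ between labs, grow both fractions in each medium for 14 days and compare viability, morphology and CD44/CD24 with freshly sorted cells. Once complete medium passes, screen in it, confirm the markers on assay day, and rank compounds by non-stem IC50 divided by stem-like IC50, highest first.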